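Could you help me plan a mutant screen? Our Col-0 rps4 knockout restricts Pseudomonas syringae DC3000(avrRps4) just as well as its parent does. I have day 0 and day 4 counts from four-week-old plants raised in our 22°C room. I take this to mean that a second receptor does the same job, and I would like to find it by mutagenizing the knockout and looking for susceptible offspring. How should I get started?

Before mutagenizing anything, repeat the infection at 24°C. Col-0 without RPS4 can resist normally at 22°C yet be fully susceptible two degrees warmer, where wild type still holds. Your screen assumes a stable backup. If yours fades that easily, a warm shelf could fill your collection with false hits.

1. Raise and infect both genotypes at 22°C and 24°C, in successive runs if you have one chamber. Avoid 28°C, where wild-type resistance fails too. This window rests on one laboratory's work and findings elsewhere are mixed, so establish it in your own independent repeats.

2. Put a logger at leaf height. Keep eight-hour days, 70% humidity and matched light within 90–140 µmol photons/m²/s.

3. Infiltrate four-week-old plants of each genotype with avrRps4 bacteria and, separately, empty-vector bacteria at 5×10⁴ CFU/mL. Count on days 0, 2 and 4.

4. Calculate protection as the mean log10 empty-vector count minus the mean log10 avrRps4 count. Wild-type protection minus knockout protection is RPS4's nonredundant contribution at that temperature.

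5. If both genotypes remain equally and strongly protected, try slightly warmer. If wild type has no protection, suspect excess heat or a failed assay. Low empty-vector growth in a mutant points to elevated basal defense.

6. Test known candidates first. SNC1, a temperature-sensitive gene specific to Columbia, supplies part of the cool-temperature backup, although that does not mean it recognizes AvrRps4 directly. The paralog RPS4B is also worth testing. For each, compare wild type, both single mutants and the double mutant at both temperatures.

Screen only if protection remains unexplained, and do it at a logged temperature where the parent knockout reliably resists. Label every result with its accession and temperature. For now, your counts show only that RPS4 was not detectably required in Col-0 at 22°C.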